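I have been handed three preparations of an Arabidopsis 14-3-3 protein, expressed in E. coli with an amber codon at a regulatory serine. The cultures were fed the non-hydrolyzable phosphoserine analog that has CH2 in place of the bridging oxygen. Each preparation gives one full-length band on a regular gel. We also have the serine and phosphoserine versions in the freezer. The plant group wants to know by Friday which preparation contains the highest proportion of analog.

That CH2 catches my attention. Its effect on pKa suggests a modest Phos-tag shift, yet the analog can run far above both phosphoserine and serine. If I wait for those two to separate, its band may spread and I will undercount it. So I will stop early, let them co-migrate, blot the whole resolving gel, and rank preparations by upper / (upper + lower). The evidence for this order is narrow, so I need both freezer stocks, a verified analog standard and an unfed culture alongside. If the high band smears, I will shorten the run first.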